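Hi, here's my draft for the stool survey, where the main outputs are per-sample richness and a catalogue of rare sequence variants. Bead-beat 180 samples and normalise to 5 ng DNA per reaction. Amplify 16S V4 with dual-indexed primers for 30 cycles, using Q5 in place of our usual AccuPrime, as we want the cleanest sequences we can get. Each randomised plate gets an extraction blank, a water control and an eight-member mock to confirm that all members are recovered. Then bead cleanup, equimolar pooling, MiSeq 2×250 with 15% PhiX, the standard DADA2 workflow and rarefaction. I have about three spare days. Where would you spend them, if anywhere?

Richness and a rare-variant catalogue are both inflated by any artefact that survives as a distinct sequence, so the relevant question is which artefacts this workflow lets through. Reagent contamination is covered by the blanks and matters relatively little in high-biomass stool. Randomisation keeps plate effects from tracking sample groups, 15% PhiX supplies base diversity, and 2×250 reads overlap almost completely across V4. None of these needs the spare days.

The polymerase change is less settled. Q5 reduces substitutions, but scattered substitutions are the errors that DADA2 handles best. Chimeras arise differently, when an incompletely extended strand primes on a related template, and high fidelity does not guarantee fewer of them. They are favoured in late cycles, when product is abundant, and 5 ng of largely bacterial DNA will probably reach plateau well before cycle 30. Q5 could therefore give more accurate bases yet more false variants than AccuPrime. DADA2 removes many chimeras, but can miss those with several crossovers or close similarity to a parent. The survivors would look like rare organisms, and rarefaction would not distinguish them.

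The mock, as planned, would not flag this, because all eight members can be recovered alongside dozens of spurious sequences. Even if those were noticed afterwards, all 180 libraries would already have been made.

The spare days should go to one small sequencing pilot before the plates are amplified. Amplify the mock and two stool extracts in replicate with each enzyme at about 22, 25 and 30 cycles, and process them through the intended pipeline. At equal depth, compare the fraction of reads flagged as chimeric and the number of unexpected mock variants remaining after filtering, allowing for genuine differences between rRNA operons. The stool extracts will show whether the trend holds in a complex community. Adopt the enzyme and cycle number giving the fewest false variants with adequate yield and all eight members present. If Q5 at 30 cycles does as well as the alternatives, run the draft unchanged.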